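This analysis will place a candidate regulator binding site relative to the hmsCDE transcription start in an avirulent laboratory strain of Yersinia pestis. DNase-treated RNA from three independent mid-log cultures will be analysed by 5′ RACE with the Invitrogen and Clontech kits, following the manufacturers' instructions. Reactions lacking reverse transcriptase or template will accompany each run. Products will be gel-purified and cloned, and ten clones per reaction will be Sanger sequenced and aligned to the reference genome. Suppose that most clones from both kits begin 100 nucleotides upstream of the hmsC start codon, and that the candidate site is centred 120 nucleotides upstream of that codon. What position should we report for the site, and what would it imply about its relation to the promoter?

In 5′ RACE, reverse transcriptase copies an RNA to its 5′ end, and the cDNA is tagged by tailing in the Invitrogen kit or template switching in the Clontech kit. The junction between tag and genomic sequence marks that end. Taking the dominant end as +1, a site centred 20 nucleotides further upstream lies at −20.

Could that end instead be a reverse transcription stop or a cleavage site? Random breakage and drop-off give scattered ends, and template switching favours cDNAs that have reached an RNA terminus, so agreement between kits across three cultures makes these explanations unlikely. Neither kit distinguishes a primary end from a precisely processed one, but processing would have to leave a stable product that dominates the clones. Nothing described points to that, such as a second cluster of longer clones. The dominant end is therefore reasonably assigned as the start, and the same alignment will let us annotate the expected −10 hexamer just upstream.

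We will report the site as centred at −20 relative to the RACE-mapped transcription start, which gives hmsC a 100-nucleotide leader. This places the site within the core promoter, in the spacer between the −35 and −10 elements, and possibly overlapping the −10 element, depending on its length. A protein bound there would be expected to hinder RNA polymerase, so the position suggests that the regulator, if it occupies the site, represses hmsCDE.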